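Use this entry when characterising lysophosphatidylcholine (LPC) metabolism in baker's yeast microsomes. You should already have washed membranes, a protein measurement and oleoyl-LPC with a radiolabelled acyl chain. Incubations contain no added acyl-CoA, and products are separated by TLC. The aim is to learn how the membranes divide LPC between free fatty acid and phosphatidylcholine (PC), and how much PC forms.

1. Quantify native LPC per tube, E, by TLC and gas chromatography, because safflower's roughly 14 nmol/mg protein may not apply.
2. Keep added LPC, A, at or slightly under E. Flooding membranes can make fatty acid replace PC as the main product.
3. Check 0.5–5 times E, because the evidence is slight and comes from seeds.
4. Total the PC and diacylglycerol counts as T, since labelled diacylglycerol probably comes from new PC. Confirm that route in yeast.
5. Estimate PC as T/(2S), taking S as stock specific activity × A/(A + E), because native LPC dilutes the tracer.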